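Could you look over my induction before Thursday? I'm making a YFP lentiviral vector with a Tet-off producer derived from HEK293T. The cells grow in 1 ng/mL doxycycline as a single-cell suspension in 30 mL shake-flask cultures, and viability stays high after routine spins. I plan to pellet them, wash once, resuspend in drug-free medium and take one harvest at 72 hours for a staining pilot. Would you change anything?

Your plan is fine, including the wash. Rinsing becomes a concern when these producers grow attached to a surface and must supply about a week of daily harvests. There it tends to reduce the total and make it less predictable, probably by disturbing the cell layer, so simply draining and refilling is preferable. Your cells grow in suspension, so there is no layer to loosen or preserve for later collections.

Pellet them at your usual passaging speed and remove the supernatant. Resuspend gently in warm, doxycycline-free medium, spin again and discard the wash. Then bring the cells to your normal production density in fresh drug-free medium and return them to the shaker. Check that none of your supplements contains doxycycline.

Count viable cells after resuspension, since some can be lost with each spin. At 72 hours, clarify the culture, record the supernatant volume and measure infectious titer. Multiplying titer by volume gives the amount available for your pilot. Nothing you describe calls for an extra comparison before Thursday.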